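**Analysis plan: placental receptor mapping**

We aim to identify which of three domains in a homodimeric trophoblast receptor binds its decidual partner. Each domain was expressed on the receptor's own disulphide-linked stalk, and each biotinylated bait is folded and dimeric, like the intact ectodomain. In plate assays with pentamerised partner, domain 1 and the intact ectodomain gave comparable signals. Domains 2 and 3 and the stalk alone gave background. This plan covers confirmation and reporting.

A hasty report would equate comparable plate signals with equal affinity, although pentamer avidity can conceal large differences. We will therefore confirm domain 1 by surface plasmon resonance (SPR).

Negative fragments also need SPR when splitting a homodimer may have disrupted its pairing, because the true binding domain can then be overlooked. Our baits retain the native stalk and remain dimeric, and one reproduces the intact signal. We will follow up that hit in the ordinary way.

We will capture about 150 response units of tag-only reference on streptavidin, alongside molar equivalents of domain 1 and the intact ectodomain. Monomeric partner, gel-filtered just before use, will be injected at 20 µl/min across 0.1 to 10 times the intact KD, as estimated in a pilot run. Reference-subtracted plateaus will be fitted against concentration C using R = Rmax × C / (KD + C). Duplicates must superimpose, and independent preparations must agree.

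If binding is specific and saturable with near-intact affinity, we will assign the main site to domain 1. Domains 2 and 3 will be reported as showing no detectable plate binding.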